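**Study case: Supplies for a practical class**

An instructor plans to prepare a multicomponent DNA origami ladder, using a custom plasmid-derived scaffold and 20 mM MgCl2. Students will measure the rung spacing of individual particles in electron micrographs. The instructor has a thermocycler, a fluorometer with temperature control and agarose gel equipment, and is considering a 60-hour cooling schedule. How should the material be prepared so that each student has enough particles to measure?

**1. Is the 60-hour schedule the best starting choice?**

No. Multicomponent origami in 18–24 mM MgCl2 folds mostly within a narrow temperature window. Spending 1–4 hours there produces nearly the same monomer band as the long schedule, with far fewer multimers and aggregates. The evidence is qualitative and limited to a few designs made with one tool, so the instructor should anticipate the effect and confirm it for this ladder.

**2. What should the instructor do?**

Place 250 µL of mixture, at 10 nM scaffold and 100 nM staples, in the fluorometer, exciting and detecting at 350 nm. After denaturing at 67 °C, record for 30 minutes at each successively lower degree. Going faster can displace the apparent window downward. Select the steps where scattering increases strongly.

For the class batch, use 67 °C for 15 minutes, followed by 30 minutes at each selected temperature, or up to an hour where the signal continued upward. Cool rapidly to 4 °C. Because aggregates also scatter, run a gel and verify the leading band's shape by electron microscopy.

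**3. Why does the long schedule add aggregates, and does the answer affect the procedure?**

The cause is not established. Finished structures might associate while they remain warm, or they might stick during slow cooling below 40 °C. The short program omits both periods, so the recommendation holds either way.

To investigate, divide one mixture four ways: the long ramp, the short program, the short program with a warm tail (2 hours/°C down to 40 °C), and the short program with a cool tail (39–4 °C at 30 minutes/°C). Cool quickly outside the tails, finish together and load equal amounts on a gel. Extra multimers after a tail implicate that period, without revealing how the particles stick. If the short program is cleanest and gives comparable monomer, use it for the class.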